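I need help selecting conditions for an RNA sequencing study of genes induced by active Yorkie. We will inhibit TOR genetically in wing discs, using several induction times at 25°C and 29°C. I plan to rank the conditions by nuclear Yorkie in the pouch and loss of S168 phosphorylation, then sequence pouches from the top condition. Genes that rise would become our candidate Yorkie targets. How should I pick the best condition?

Your stain records where Yorkie sits, and your phospho-signal records one modification. Neither measures transcription. When TOR is inhibited in the wing pouch, Yorkie becomes more nuclear and less phosphorylated at S168 while its targets fall. Your top condition could therefore have reduced Yorkie output, and the genes rising in it would be mislabeled. Settle the direction of the change before paying for libraries.

First, cross in several transcriptional reporters, including fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ. Do not rank by ex-lacZ alone, which can miss Gal4-driven inhibition at 25°C yet respond at 29°C.

Second, run driver-only and Yorkie RNAi controls with the same driver, temperature and timing. Discard reporters that ignore the knockdown, remembering that persistent lacZ could obscure early changes.

Third, measure reporter signal within the pouch, beside Yorkie localization. Exclude hinge and body wall, where this response is not evident. DIAP1 is a useful companion because it still tracks output under low TOR. Validated reporters that fall indicate reduced output, whatever the nuclei look like.

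Fourth, if you want to examine the conflict further, add Yorkie chromatin immunoprecipitation. Induce disc-wide inhibition 8–10 hours before dissection and collect 150–200 discs per genotype, with IgG, unrelated-locus and Yorkie-knockdown controls. Expect two- to threefold enrichment at the diap1 enhancer normally, and the loss of about half the binding under strong inhibition. This measures only binding, so the reporters still decide the question of output.

Finally, choose your sequencing material by those reporters. Expect the TOR-inhibited pouches to represent lowered Yorkie output, mixed with TOR's other effects. For a list of genes induced by active Yorkie, switch to a direct Hippo manipulation such as wts loss, and sequence that against matched controls.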